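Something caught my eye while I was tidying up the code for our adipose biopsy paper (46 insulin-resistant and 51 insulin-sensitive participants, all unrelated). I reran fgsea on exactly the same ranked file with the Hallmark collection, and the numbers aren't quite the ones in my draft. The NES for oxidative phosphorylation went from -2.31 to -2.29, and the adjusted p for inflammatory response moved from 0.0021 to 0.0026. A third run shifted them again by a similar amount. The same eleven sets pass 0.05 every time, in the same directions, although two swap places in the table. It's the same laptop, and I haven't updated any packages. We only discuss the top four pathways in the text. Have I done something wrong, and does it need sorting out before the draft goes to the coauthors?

You've done nothing wrong, and it needn't hold up the draft. fgsea uses random sampling to estimate p values and normalize enrichment scores, so small shifts like these are expected, and close neighbors can swap places. The same eleven sets passing in the same directions shows that your conclusions are stable across runs.

It takes a few minutes to make the numbers repeat exactly:

- Put set.seed(42), or any fixed number, immediately before the fgsea call.
- Run it once, save the output, and update the table, figures and four pathways in the text from that file.
- Record the seed and the fgsea and MSigDB versions in your methods or code.

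Then send it to your coauthors.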